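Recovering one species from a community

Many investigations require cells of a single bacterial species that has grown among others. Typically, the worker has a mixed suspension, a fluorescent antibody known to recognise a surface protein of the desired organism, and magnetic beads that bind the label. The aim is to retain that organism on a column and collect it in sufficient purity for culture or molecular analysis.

Antibody specificity alone cannot ensure purity, because bacteria adhering to the target are retained with it and resist rinsing. Once antibody and beads are bound, wash the cells free of serum, which inhibits trypsin. Treat them with 0.25% trypsin-EDTA at 37 °C for 15 minutes, and only then apply them to the column. Adherent species can be released while fluorescence and magnetic retention persist. Experience with different antigens is limited, so include an untreated control, shorten the treatment if yield declines, and verify purity by culture and sequencing.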